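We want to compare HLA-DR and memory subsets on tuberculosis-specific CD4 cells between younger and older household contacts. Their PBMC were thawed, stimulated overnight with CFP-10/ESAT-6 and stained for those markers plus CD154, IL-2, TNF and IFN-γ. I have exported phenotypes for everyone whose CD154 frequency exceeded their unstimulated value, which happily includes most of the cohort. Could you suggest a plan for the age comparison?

Reselect your responders first. Overnight CD154 background can admit many unsensitised contacts, and phenotype proportions are not background-corrected, so you could be comparing irrelevant cells.

Gate on cells producing any of your three cytokines. Keep contacts whose stimulated frequency is at least triple background and whose paired counts pass MIMOSA, a Bayesian responder model, at a 1% false discovery rate. Then compare those cells' phenotypes by age.

CD154-only signals may sometimes be real, and labs report conflicting results, so check both gates against IGRA-negative and IGRA-positive people from your community.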